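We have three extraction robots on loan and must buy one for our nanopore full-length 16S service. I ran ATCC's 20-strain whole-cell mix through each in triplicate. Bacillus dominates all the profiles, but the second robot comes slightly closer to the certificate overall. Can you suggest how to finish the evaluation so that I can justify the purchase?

Before buying, run another supplier's whole-cell mock on every robot, at least in duplicate, and sequence matching DNA standards to check the later steps. ATCC's cells can give roughly fivefold excess Bacillus with otherwise good extraction, so the closest robot may merely recover Bacillus poorly. That estimate rests on limited V4 evidence, so check it on your platform against copy-number-adjusted expectations. If all robots severely skew ATCC alike but recover the second mock, report both and rank on the second. If both mocks fail everywhere, investigate the shared steps.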